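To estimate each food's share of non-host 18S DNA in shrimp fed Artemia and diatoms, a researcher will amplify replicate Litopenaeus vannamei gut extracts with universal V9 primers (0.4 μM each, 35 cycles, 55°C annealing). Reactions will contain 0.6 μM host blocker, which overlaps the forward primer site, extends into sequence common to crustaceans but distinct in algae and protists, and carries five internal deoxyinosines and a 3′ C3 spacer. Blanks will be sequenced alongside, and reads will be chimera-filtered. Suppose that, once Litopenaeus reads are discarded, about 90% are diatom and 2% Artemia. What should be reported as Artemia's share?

Artemia's share should be reported as not determinable from this assay. It was detected, but 2% is probably a substantial underestimate, and the diatoms' 90% is correspondingly inflated.

The blocker's overlap with the universal primer site is not itself the problem, since discrimination comes from the adjoining sequence. That sequence is common to crustaceans, however, and Artemia is a crustacean. The blocker should therefore bind Artemia templates much as it binds shrimp templates, with the inosines helping it tolerate variation. It is in excess over the primer and cannot be extended because of its C3 spacer. Diatom templates largely escape, and even a modest disadvantage per cycle compounds greatly over 35 cycles.

Replicates will reproduce this bias, and neither blanks nor chimera filtering will correct it. To estimate the share, sequence the extracts without blocker, deeply enough to discard host reads afterwards, or use taxon-specific quantitative PCR. Any redesigned, shrimp-specific blocker should first be checked on known mixtures of shrimp, Artemia and diatom DNA.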